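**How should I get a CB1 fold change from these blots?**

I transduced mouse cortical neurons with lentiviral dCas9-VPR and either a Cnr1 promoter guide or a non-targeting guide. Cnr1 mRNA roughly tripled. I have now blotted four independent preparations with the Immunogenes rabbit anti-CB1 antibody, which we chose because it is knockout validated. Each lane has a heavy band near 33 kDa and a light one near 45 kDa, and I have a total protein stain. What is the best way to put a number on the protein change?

**Best answer:** Most people measure the heavy band or add both, which can hide real upregulation. Knockout validation shows that bands need the gene, but they needn't all grow with extra transcription. With this antibody, expect the ~45 kDa band to rise about two- to fivefold while ~33 kDa barely moves.

Make ~45 kDa your primary readout before measuring. Using unsaturated exposures, normalize each band to total protein, divide by that band's control mean, and report both. Results vary between labs, so verify the increase with a second antibody.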